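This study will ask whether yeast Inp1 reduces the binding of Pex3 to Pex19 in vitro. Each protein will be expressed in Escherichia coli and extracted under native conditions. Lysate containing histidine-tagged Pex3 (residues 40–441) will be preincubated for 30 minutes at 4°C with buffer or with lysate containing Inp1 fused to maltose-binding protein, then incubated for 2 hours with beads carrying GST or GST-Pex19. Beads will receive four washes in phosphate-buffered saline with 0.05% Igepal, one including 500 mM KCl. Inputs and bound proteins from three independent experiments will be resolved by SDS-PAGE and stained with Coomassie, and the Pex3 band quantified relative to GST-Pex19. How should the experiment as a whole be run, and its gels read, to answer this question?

Besides Inp1, your two arms differ by maltose-binding protein (MBP) and an extra portion of bacterial lysate. To mimic competition, these would have to sequester or destroy a substantial share of Pex3, or block Pex19. That is unlikely, because Pex3 is already in crude lysate in both arms, the incubation is short, and MBP has no expected affinity for either partner. Modest bait loss is corrected by your ratio to GST-Pex19. A matched MBP-only lysate is a cheap confirmation. It would not exclude obstruction by MBP tethered to Inp1, but a tag on the end of a long, flexible protein is unlikely to dominate.

The amounts matter more. Pex3 binds Pex19 tightly, so if Pex3 greatly exceeds Inp1, enough will remain free to fill the beads and hide real competition. Use the input lanes to confirm that full-length MBP-Inp1 reaches a severalfold excess over Pex3.

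Band overlap should be manageable. Expect roughly 48 kDa for Pex3, 65–75 kDa for GST-Pex19 and 90 kDa for MBP-Inp1. Breakdown products could run near Pex3, but lanes lacking Pex3 will show whether they contribute.

Run the experiment essentially as planned, with equal volumes, fixed subsaturating Pex3, equal bait and identically timed washes, preferably using several Inp1 doses balanced with MBP lysate. First confirm that Pex3 binds GST-Pex19 well above GST alone and remains equally intact across the inputs. Then subtract background from unsaturated bands and express each Pex3 to GST-Pex19 ratio relative to the no-Inp1 value on the same gel. A reproducible fall with Inp1 means that it reduces Pex3 binding to Pex19, consistent with competition, though not proof of a shared site. An unchanged ratio despite excess Inp1 means no detectable interference under these conditions.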